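In joint RNA and ATAC assays where nuclei are tagmented in bulk, then reverse-transcribed and PCR-barcoded within one droplet, raising MgCl₂ from 2 to 4 mM increases RNA yield but lowers the ATAC fraction of reads in peaks (FRiP). Longer reverse transcription does the same. Optimizing for RNA alone therefore costs you ATAC quality.

To keep both, use 4 mM MgCl₂ and put two additives in the master mix before encapsulation. One is 1 µM unamplifiable decoy DNA, intended to soak up leftover Tn5. The other is 0.5 µM blocking oligonucleotide, complementary to the Tn5 adapter and blocked at its 3′ end. All concentrations are final in the droplet. Either additive alone restores FRiP to near the 2 mM level without reducing RNA yield. Using both is at least as good, but is not shown to be necessary. The additives also reduce the rare reads that cross between the RNA and ATAC libraries.

Reverse-transcribe at 42°C for 90 minutes, which balances the two readouts. Judge any change on both FRiP and RNA UMIs per nucleus.

The likely explanation is that magnesium reactivates leftover Tn5 while free adapters prime unwanted amplification. The rescue fits this, but higher magnesium could instead promote mispriming without renewed cutting. The recipe works either way.

The magnesium trade-off and rescue hold for mouse fibroblast nuclei on one droplet platform. The full recipe also gives usable data from HEK293T cells, mouse brain and testis, though how much the additives contribute there is unknown. The rescue is not established for other Tn5 loads, additive doses, primers or platforms.

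To test another system or skip the additives, split one tagmented preparation three ways, in duplicate: 2 mM MgCl₂, 4 mM alone, and 4 mM with both additives. Compare UMIs and FRiP at equal depth, using one peak set and no FRiP filter. If FRiP matches throughout, within duplicate scatter, the additives are optional for FRiP. If it falls at 4 mM and they restore it, keep them. If they don't, lower magnesium or shorten reverse transcription. This shows whether they help, not why.

Optimizing magnesium for RNA alone is still right for RNA-only assays on untagmented nuclei. Low FRiP can also reflect cell state, as in spermatids, where it stays lower even with the additives. When low FRiP is confined to one cell state and recurs in independent data from a different chemistry, judge quality by cell type.

For one-step droplet RT-PCR on tagmented nuclei, use 4 mM MgCl₂ with the decoy and blocker by default.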